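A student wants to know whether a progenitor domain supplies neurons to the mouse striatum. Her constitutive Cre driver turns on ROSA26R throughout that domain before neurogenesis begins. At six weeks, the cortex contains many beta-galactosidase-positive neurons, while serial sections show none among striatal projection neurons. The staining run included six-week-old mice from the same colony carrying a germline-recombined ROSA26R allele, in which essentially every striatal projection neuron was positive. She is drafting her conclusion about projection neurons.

Start by asking whether a descendant would have been visible. Suppose the domain supplies N neurons, a fraction r inherit a recombined allele, and a fraction e of those express it detectably. The expected labeled count is L = N × r × e. Zero label implies that N is near zero only when r and e are both high.

Low r, from weak or late Cre, is the first thing to exclude. Here the whole domain recombines before making neurons.

Low e is the concern in Fgf8-CreER and Fgf17-CreER lineages, where ROSA26R appears to miss some neurons. The evidence is qualitative and varies between labs, so check e in your own material. When it is unknown and absence matters, a separate cross to a Tau-based neuronal reporter provides a cross-check.

Her germline control has already measured it. Every cell in that animal is recombined, so the stained fraction equals e, which is close to one in the relevant neurons at the relevant age.

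Thus L approximates N, and she needs no second reporter. She can read the map as usual and report no detected contribution to striatal projection neurons with this driver and reporter at six weeks.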